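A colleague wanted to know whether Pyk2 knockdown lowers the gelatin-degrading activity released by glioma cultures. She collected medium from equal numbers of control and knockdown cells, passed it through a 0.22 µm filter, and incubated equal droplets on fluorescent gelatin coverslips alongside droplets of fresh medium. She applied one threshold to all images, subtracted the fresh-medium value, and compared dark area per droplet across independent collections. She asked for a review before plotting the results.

Thresholding treats all dark gelatin as digested, which becomes a flaw when attached cells pull pieces of the coating away. That is a concern when Pyk2-depleted cells grow directly on the layer, since altered adhesion or contractility can add mechanical holes to just one group. Such holes have to be outlined and scored separately.

In her experiment, only filtered medium touched the coverslips. No cells were present to grip the gelatin, so the knockdown could not have produced gaps through traction. Her analysis is appropriate as it stands, and it needs no separate scoring of tears.

She should keep the common threshold and the fresh-medium subtraction, which accounts for signal lost through incubation and handling alone. She can then average the droplets within each collection and plot the paired control and knockdown values, with collections as the replicates. Using equal cell numbers and droplet volumes already puts the groups on the same footing. If the knockdown values are consistently lower, she can report less gelatin-degrading activity in that medium.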